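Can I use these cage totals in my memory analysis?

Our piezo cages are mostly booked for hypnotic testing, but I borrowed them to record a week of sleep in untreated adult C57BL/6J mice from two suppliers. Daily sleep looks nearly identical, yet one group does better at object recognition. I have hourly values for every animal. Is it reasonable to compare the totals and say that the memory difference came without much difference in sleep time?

Best answer: Yes, provided your estimate is precise enough.

The time to distrust a piezo match is when the groups are on different drugs. The software infers sleep from immobility and steady breathing, so a sedative such as doxepin can get quiet waking counted as sleep. That inflates some groups more than others, and you need EEG/EMG before calling them equal.

Your mice were untreated, so that source of error is absent. This is a routine use of the cages, and you have no need to implant electrodes for it.

Drop the acclimation period, then average the remaining days to get one daily value per mouse. Do the same for the light and dark phases. Calculate the difference between suppliers with a 95% confidence interval, and check that it excludes any gap you would consider biologically important. A nonsignificant p value alone won't show that.

If it does, report that recognition differed despite similar piezo-estimated sleep duration. Keep the claim to duration, since these totals don't measure how deeply the mice slept.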